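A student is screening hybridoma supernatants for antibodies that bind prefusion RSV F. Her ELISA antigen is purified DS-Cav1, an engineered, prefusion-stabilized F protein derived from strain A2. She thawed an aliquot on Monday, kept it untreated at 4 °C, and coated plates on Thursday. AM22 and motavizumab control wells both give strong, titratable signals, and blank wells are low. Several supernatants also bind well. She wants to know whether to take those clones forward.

Question 1. When would three days in the refrigerator undermine a screen like this?

Answer. It would do so if the antigen were unfixed RSV A2 particles. Their F refolds spontaneously and irreversibly, so the prefusion form can be scarce after sonication and almost absent after three days at 4 °C. Such virus needs a timed, gentle harvest, followed by same-day use or prompt fixation at an intermediate formaldehyde concentration.

Question 2. Does that concern apply to her plates?

Answer. It does not, because she used a protein engineered to stay prefusion, which should not follow the timescale of F on virions. Her controls agree. Conformational loss would weaken AM22 binding while sparing motavizumab binding, and both are strong.

Question 3. What should she do next?

Answer. She should read the screen as usual, with no fixation or replacement of the antigen. She can subtract the blanks, retest the positive supernatants and take confirmed clones forward. An ordinary counterscreen against postfusion F will then show which antibodies are prefusion-specific and which recognize both forms.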